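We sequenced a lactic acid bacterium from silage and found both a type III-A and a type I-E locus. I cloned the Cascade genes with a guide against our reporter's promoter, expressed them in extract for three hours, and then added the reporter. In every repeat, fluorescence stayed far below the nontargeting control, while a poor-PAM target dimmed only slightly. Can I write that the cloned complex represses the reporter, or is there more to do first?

Yes, you can write that. I would question the three-hour wait if you had tested the type III-A Csm complex and seen nothing, because advance expression can conceal its activity. You would then repeat with all the DNA present from the outset. But the genes in your reaction encode Cascade, which benefits from that wait, and your poor-PAM control supports PAM-dependent recognition. Keep the protocol. Report background-subtracted fluorescence as a fraction of the nontargeting control, show the poor-PAM value beside it, and describe the finding as repression in extract.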